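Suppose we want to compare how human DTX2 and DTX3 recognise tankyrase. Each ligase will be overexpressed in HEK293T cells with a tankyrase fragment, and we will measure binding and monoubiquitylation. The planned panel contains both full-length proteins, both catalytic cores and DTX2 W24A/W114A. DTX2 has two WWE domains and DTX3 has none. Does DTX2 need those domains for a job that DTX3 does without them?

Add DTX2 176-622, which removes the WWE domains and keeps everything after them. The reason follows from what each construct changes.

A blot reports the activity of a whole molecule at its particular abundance. The point mutant still carries two altered domains, so its failure to induce modification does not tell us what happens in their absence. The DTX2 core, 384-622, fails to bind, but it has also lost about 200 proline-rich residues. Two changes cannot be separated by one failure. DTX3's core does bind and modify tankyrase, so the planned panel would suggest that DTX2 differs by needing WWE domains.

A requirement predicts that removing those domains alone abolishes activity. In this system, 176-622 binds and monoubiquitylates the fragment, so the prediction is false. The isolated WWE domains also bind tankyrase, and intact DTX2 may still use them.

Since abundance affects signal, transfect two or three doses, subtract the empty-vector background and compare at matched soluble protein, scoring binding and modification separately. Base the comparison with DTX3 on the panel that includes 176-622.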